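A chromatin biologist would naturally assume that depositing new histones at a repaired DNA break raises the local level of their characteristic acetyl mark. In yeast, my reading says, it may not. Sirtuin enzymes probably remove the mark too fast, so the advice is to inhibit them and sample closely around repair.

The part I want to remember is that anything short-lived can arrive in quantity without ever becoming plentiful.

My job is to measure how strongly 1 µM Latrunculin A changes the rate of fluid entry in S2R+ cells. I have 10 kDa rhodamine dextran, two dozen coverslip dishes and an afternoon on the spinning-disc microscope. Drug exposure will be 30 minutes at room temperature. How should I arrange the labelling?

Again a level is standing in for a rate, and the group with faster turnover will have its input understated more. Internal dextran matches the acetyl mark, and efflux matches its erasure. With leisurely labelling, my controls would lose much of their intake, and I'd underestimate the drug's effect. The remedy doesn't carry over, though, because here the drug under test is itself interfering with removal. I need to measure before much can leave.

S2R+ cells give back around 40% of preloaded dextran in 5 minutes. Latrunculin A restrains this along with entry, so its greater than 50% inhibition at 1 minute fades in longer pulses.

I'll add 1–2 mg/mL dextran at minute 29 and stop at minute 30, timing each dish. Other dishes will load untreated for 2 hours, then be washed and chased in drug or vehicle, with dense sampling over 5 minutes. Any null must wait for those curves.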